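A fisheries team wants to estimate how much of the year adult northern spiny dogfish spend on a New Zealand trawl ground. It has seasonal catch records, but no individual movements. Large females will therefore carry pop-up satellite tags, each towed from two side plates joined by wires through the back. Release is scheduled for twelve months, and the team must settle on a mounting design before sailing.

A hasty estimate could describe only half the year, because tags that fall off early leave the later seasons unsampled. The mounting follows from how the record is made.

1. Every recorded day is a day of drag, passed from harness to wires to tissue.
2. Thin muscle can let a loaded wire migrate. In spurdog, wires under the rear of the first dorsal can escape in roughly six to seven months.
3. A full year therefore calls for one wire in firmer tissue, which the cartilage at the first dorsal spine's base provides.
4. Hence the plates belong far enough forward for their front holes to cover that base. Send a hollow needle across through the cartilage, sparing the hard spine and backbone, and a second parallel behind it through muscle. Feed the wires through and fix the plates.

This reasoning supplies no depth, so begin by dissecting a carcass of comparable size. It also extends sparse spurdog evidence to an untested species. Verify it by examining recaptures for displaced wires and early tags for plates still attached.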